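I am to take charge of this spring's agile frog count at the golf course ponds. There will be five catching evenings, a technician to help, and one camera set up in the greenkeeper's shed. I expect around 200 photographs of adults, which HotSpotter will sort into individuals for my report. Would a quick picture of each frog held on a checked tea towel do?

The towel has to go, since I want a plain background however I work. Dry holding also lets roughly 5–20% of true matches slip from first place, and any I overlook become extra frogs in my count. Free swimming is no improvement, at about one in five. Holding them submerged gets almost all to the top.

So the technician will take each frog by the ankles, back up, and dip it briefly in a plain tray of clean, shallow water, softly drawing the hind legs back to one pose while I shoot in shade.

In the report I can safely write, "Restraint keeps leg markings comparable, and submersion probably aids matching by removing skin shadows." Writing "Shadows cause the errors in dry photographs" would overreach, because background pattern might be responsible for a large share. Nor can I promise that a plain cloth would make dry pictures equally good, when some disadvantage would likely remain.

I will buy the tray and book the technician for all five evenings.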